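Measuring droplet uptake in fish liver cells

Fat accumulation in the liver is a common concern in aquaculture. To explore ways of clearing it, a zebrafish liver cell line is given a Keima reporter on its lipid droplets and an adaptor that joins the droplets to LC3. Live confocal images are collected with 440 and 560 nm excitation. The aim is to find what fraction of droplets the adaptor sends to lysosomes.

Counting acidic droplets can understate this fraction. Lysosomes forced to take in lipid may acidify poorly, so the reporter misses the most cargo where induction is strongest. A good response in pH 4.5 clamp buffer cannot exclude this, because the buffer supplies the acidity.

Measure detection in each condition, including an expression-matched adaptor that cannot bind LC3.

1. Segment on the summed channels and calculate background-corrected I560/I440. Set one cutoff at the 99th percentile of droplet ratios in neutralized cells.
2. Image tagged LAMP1 and a neutral lipid stain in separate channels, and score enclosure in three dimensions. Do not require LysoTracker staining, which also depends on acidity.
3. Find the fractions of enclosed droplets (s), free droplets (b) and all droplets (p) above the cutoff.
4. Estimate the lysosomal fraction as (p − b)/(s − b). If s approaches b, use enclosure counts.

Also measure surface LAMP1 and secreted triglyceride, since exocytosis removes delivered cargo from view. The evidence comes mainly from synthetic tethering in cell lines and may not transfer to fish. If s is high throughout, simple thresholding suffices.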